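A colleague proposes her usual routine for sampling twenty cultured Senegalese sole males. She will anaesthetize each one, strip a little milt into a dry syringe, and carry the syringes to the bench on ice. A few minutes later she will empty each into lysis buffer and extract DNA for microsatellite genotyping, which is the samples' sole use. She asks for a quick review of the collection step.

Review: The routine is sound. Dry collection causes trouble when sole sperm are needed alive, because a few minutes' delay before dilution lowers motility and shortens refrigerated life compared with drawing milt directly into extender. These samples are going into lysis buffer for genotyping. Whether urine, seawater or dry handling is behind that loss of movement, none of them changes a male's genotype, and the extraction needs no swimming cells. She should collect into dry syringes and extract the DNA exactly as proposed.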